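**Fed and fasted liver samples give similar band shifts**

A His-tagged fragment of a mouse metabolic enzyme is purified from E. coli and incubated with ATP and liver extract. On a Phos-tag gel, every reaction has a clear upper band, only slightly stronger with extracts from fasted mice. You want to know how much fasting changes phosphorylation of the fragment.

Check the fragment alone first. It can leave E. coli already phosphorylated, even without a kinase domain. Phos-tag shifts old and new phosphate alike, so this background would inflate every lane and shrink the fold difference. How often this happens is poorly documented, so test each batch.

Run the fragment with and without phosphatase on Phos-tag and ordinary gels. A phosphatase-sensitive upper band seen only with Phos-tag indicates existing phosphate.

If you find one, treat the batch with alkaline phosphatase lacking a His tag until the band stops fading. Repurify on Ni-NTA, because leftover phosphatase would oppose the liver kinases. Dialyze into kinase buffer without phosphate or EDTA, and recheck the shift, since removal may be incomplete.

Repeat the assay with one batch on one gel, including a no-extract control and complete reactions stopped at time zero. Calculate f = upper/(upper + lower) for each lane, then compare f(end) − f(zero) between fed and fasted mice. Only that increase can be credited to the extracts.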